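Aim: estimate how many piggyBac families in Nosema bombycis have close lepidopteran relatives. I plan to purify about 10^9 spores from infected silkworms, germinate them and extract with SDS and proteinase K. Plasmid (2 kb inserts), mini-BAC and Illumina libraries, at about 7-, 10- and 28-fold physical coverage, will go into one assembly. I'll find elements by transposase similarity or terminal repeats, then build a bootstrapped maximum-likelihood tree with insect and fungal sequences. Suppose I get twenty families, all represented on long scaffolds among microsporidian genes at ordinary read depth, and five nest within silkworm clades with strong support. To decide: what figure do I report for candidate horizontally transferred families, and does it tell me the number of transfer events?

Spores purified from silkworms can carry host DNA, and a stray silkworm transposon would naturally group with silkworm sequences. For that to explain these five families, though, they would have to be host fragments or misjoins. Host carry-over should mostly give short, separate contigs at atypical depth. These elements sit on long scaffolds among microsporidian genes at ordinary depth, in an assembly supported by paired clone ends, so they belong to the parasite's genome.

Microsporidia are related to fungi, so ordinary inheritance would not place their elements inside silkworm clades. Strongly supported nesting there favours horizontal transfer, probably from a lepidopteran host to the parasite.

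Families and events are different units, however. One acquired element could diversify into several families, one family could have entered repeatedly, and other arrivals could have been lost. Five separate placements among host sequences would suggest several independent acquisitions without fixing their number.

I will report five of twenty families, or 25%, as candidates for horizontal transfer. That figure does not give the number of transfer events.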